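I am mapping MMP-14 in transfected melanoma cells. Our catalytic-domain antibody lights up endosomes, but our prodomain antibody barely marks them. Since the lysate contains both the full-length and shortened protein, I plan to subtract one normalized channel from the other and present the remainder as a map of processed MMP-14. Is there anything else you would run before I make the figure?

Yes, find a line whose reducing blot shows proMMP-14 without detectable processed protein, then stain and image it exactly like yours. Your remainder could be entirely precursor, because an epitope exposed on a blot may be buried inside fixed endosomes.

Should that line give the same remainder, label your map "MMP-14 lacking an accessible prodomain epitope," which covers either form. Do likewise if no line qualifies. Persistence would not prove masking, so test specificity in knockouts. A remainder unique to cleaving cells supports your interpretation, pending a blot of purified endosomes.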